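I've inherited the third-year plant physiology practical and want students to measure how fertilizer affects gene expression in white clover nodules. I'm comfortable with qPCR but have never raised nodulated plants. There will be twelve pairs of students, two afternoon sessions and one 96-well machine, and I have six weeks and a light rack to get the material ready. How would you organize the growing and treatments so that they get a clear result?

I'd compare nitrogen-free plants with plants given 10 mM potassium nitrate for the last four days, measuring leghemoglobin, which should fall severalfold.

Sow scarified, surface-sterilized seed now in washed sand and vermiculite, five plants in each of 24 free-draining pots. Inoculate with Rhizobium leguminosarum bv. trifolii or commercial clover inoculant at sowing and a week later. Give 16-hour days at about 22°C and nitrogen-free feed, such as Broughton and Dilworth. Leave out the 0.5 mM nitrate that some recipes add, as it may lower leghemoglobin mRNA in the controls and shrink the difference. Avoid compost, since its nitrogen suppresses nodulation. Expect pink nodules by week four.

Use spare pots in week five to test the primers and rehearse everything, keeping the cDNA as a backup. Four days before class, start watering six pots daily with feed plus nitrate and six with feed plus 10 mM potassium chloride, using separate saucers so runoff can't reach the controls.

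In session one, each pair takes one pot, picks 30 to 50 mg of nodules into liquid nitrogen, extracts RNA with a DNase step and starts reverse transcription. In session two, they run leghemoglobin and two reference genes in duplicate. That takes 72 wells, leaving 24 for no-template and no-RT controls, and gives six biological replicates per treatment.

While the plate runs, have them slice nodules from spare plants given nitrate for ten days, so they can see pink turning to green.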